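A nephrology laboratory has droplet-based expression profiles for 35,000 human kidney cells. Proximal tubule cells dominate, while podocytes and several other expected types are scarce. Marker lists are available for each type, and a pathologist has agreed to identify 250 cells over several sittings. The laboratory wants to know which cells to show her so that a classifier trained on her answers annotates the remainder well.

Give her the cells the classifier is least sure about, having removed doublets separately. This choice follows from how the profiles arise.

A droplet containing two cell types yields blended expression, which can split the predicted probabilities p. So can a real cell near a poorly learned boundary. Entropy, H = −Σ p log₂ p, rises in both cases, so an entropy cutoff cannot distinguish them.

Now consider where labels land. Random draws cover the population and put a quarter of the labels in the most uncertain quartile. A narrow band at the 75th percentile sacrifices both that breadth and the extreme tail. This explanation is untested, but on cleaned data you should expect the band to trail random selection and the highest entropies to beat it.

Therefore, seed a random forest, using about 20 principal components, with about 20 labeled cells chosen by taking each type's strongest marker expresser in turn. Label the ten highest-entropy cells, refit, and continue to 250, rejecting suspicious profiles individually. The ranking is not established for heavy doublet contamination or unreliable labels.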